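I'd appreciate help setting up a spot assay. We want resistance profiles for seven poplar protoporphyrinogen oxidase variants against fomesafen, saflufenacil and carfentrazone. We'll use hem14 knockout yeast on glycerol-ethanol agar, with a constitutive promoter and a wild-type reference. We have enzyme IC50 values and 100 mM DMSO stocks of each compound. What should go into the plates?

Start from the fact that your panel is chemically mixed. When members of a panel have different needs, a choice that helps one can disable the next. Enzymologists meet this with glutathione, which speeds some fungal transferases on a test ester while hiding the activity of others, probably by competition.

On your plates, the choice that cuts both ways is pH. Lowering it from 6 to 3 strengthens saflufenacil, probably by improving uptake, but weakens carfentrazone. One recipe could therefore let sensitive variants flourish on one herbicide and give you false profiles. So could dosing near the IC50, because yeast can need several hundred times more.

Tune each compound separately. Pour media at both pH values, adding acid once the autoclaved agar has cooled. Expect something near 500 µM at pH 3 for saflufenacil, and 100 µM at pH 6 for carfentrazone, with 0.5% and 0.1% DMSO controls respectively. Confirm by twofold titration on both media that wild type is nearly wiped out before you add variants. Fomesafen can leave yeast growing at 500 µM whatever the pH. If yours does, fill in that column from enzyme or plant tests.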